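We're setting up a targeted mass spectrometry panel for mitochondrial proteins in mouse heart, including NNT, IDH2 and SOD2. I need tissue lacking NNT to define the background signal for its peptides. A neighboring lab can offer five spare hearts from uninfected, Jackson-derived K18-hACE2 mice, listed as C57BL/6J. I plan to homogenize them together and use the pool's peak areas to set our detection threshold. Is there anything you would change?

Keep the hearts separate until you have genotyped them. K18-hACE2 mice from that source can carry intact Nnt, even throughout a cohort, so your blank could contain the very protein you want to detect. That would inflate the threshold, and agreement among the five hearts would not expose the error.

Extract DNA from a piece of each and run a PCR that distinguishes intact from deleted Nnt, with known controls for both. Pool only the deletion homozygotes. If there are none, make the blank from verified C57BL/6J hearts.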